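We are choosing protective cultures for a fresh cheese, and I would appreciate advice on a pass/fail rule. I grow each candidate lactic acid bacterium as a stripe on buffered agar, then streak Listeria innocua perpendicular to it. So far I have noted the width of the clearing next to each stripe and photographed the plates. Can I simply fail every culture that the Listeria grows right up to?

Make the rule depend on the entire Listeria streak. Growth touching the stripe can coexist with inhibition farther out, which your rule would miss. The evidence for this comes from Streptomyces with Klebsiella, so check your photographs to see whether it occurs in your dairy cultures.

For the deciding run, swab a 0.5 McFarland suspension evenly in long streaks with marked ends. Do the same on replicate plates of equally aged agar without a candidate, and confirm that these grow uniformly.

Compare each test streak with them all the way along. Wherever growth is missing, or thinner than control variation explains, record the start and end distances from the stripe. Subtract to get lengths, and total missing and thinned growth separately.

Fail a culture under these conditions only if no stretch differs from the controls. Hold any with distant inhibition, noting whether the growth beside the stripe is confluent or in separate colonies. Repeat those with fresh inoculum and the stroke reversed. Real inhibition should reappear at a similar distance from the stripe.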